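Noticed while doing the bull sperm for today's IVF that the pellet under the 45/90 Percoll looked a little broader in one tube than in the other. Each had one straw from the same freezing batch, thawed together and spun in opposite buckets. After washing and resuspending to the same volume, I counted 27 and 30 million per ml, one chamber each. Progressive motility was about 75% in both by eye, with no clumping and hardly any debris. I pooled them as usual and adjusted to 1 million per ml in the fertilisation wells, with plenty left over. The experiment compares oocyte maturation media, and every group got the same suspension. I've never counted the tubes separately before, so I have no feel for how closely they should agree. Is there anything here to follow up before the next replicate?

No, there's nothing to follow up. Counts of 27 and 30 million per ml differ by about 10%, which is good agreement for one chamber each. If you counted 100 to 200 sperm per chamber, chance alone gives each count a standard error of 7 to 10%, before any variation between straws or in pipetting.

Pellets often differ a little in shape, and the matching motility and clean preparations show that both gradients worked. Since every group received the same pooled suspension, a difference between tubes couldn't bias your comparison of maturation media anyway.

Run the next replicate the same way. There's no need to count the tubes separately, so just mix the pool gently before sampling and average both sides of the chamber.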